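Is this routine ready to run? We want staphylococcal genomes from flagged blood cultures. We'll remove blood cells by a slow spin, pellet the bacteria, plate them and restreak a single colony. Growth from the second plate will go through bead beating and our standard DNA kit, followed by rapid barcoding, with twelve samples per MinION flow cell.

Tough staphylococcal walls are the obvious concern, but your bead beating deals with those.

What catches my eye is a preparatory treatment ahead of a sensitive detector, since residues can suppress a measurement. When DNA comes straight from flagged broth, removing host cells offers only about 1.6-fold more microbial data and can give extracts that kill pores, probably through carryover. Such broth is best extracted untreated.

Carryover, however, needs a route into the library. Your DNA comes from new cells grown two plates later, so material from the broth and the spin has been left behind. The plan is ready. Spin, plate, restreak and extract as written, then barcode and load as you would for any pure isolate.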